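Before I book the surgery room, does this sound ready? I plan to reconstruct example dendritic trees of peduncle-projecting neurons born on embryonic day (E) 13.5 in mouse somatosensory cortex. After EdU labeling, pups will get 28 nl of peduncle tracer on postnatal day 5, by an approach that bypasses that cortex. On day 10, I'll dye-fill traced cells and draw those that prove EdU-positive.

Leakage along the needle track would worry most people, but your route avoids the cortex you're studying.

The plan does resemble ones that trust a tool to mark a whole class, where missed members end up misidentified. A mouse lineage marker that omits part of a hindbrain segment, for instance, makes neurons born there look foreign to it. Similarly, small peduncle injections mostly label E13.5 neurons and bypass the non-callosal E12.5 cohort. Calling unlabeled cells intra-telencephalic can then flip the birth order, so that class needs its own label, from callosal saturation before pruning.

For this error to occur, though, someone must draw a conclusion from an unlabeled cell, and you never do. Every neuron you draw will carry its own evidence of both projection and birth date. Book the room, inject the 28 nl, and reconstruct your double-positive cells.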